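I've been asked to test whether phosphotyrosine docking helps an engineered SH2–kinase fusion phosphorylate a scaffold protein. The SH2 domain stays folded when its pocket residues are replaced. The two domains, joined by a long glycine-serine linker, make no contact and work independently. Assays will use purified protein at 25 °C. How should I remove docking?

Most people would worry about unfolding a mutant, but this domain tolerates pocket substitutions. I'm more interested in whether one change could cancel two functions, as when mutating a membrane protease's catalytic aspartate also loosens its hold on a partner. That takes some shared structure. In Fes, the SH2 domain presses on the kinase to activate it, and a pocket mutation perturbs that surface, possibly inflating the apparent role of binding.

My domains don't touch or depend on each other, so there's no activating contact to damage. The standard mutation will do. I'll change the pocket arginine to methionine, confirm folding and loss of peptide binding, and compare initial rates of scaffold phosphorylation at equal enzyme concentrations.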